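A control that partly reproduces a treatment conceals that much of its effect. Psychologists inducing feelings of detachment often show controls a nature video. Yet watching alone in dim light also produces detachment, possibly through passive immersion, so the induction looks weaker than it is.

Immunologists likewise use a loaded protein, MR1/6-FP, as a negative control because it leaves T cells quiet when fixed to a plate. Given to dendritic cells at high doses, it can activate those T cells, for unknown reasons. Both baselines are interventions themselves.

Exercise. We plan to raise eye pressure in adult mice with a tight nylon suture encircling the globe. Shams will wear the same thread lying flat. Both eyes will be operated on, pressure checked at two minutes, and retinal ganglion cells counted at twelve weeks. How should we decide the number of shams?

Solution. Shams retain the device that causes injury, and any injury they share shrinks the difference being measured. Like the plate test, the early reading certifies them under the wrong conditions.

In rats, even after eye growth ends, flat sutures can leave pressure normal initially and produce sustained hypertension within three to five weeks. Suspect this in mice, and pilot before calculating numbers. Tie shams very loosely, with visible gaps above the conjunctiva, and measure pressure weekly for at least five weeks. Require beforehand that 80% of readings fall below a cutoff suited to mouse baselines. Count animals rather than eyes, add spares for the pilot's failure rate, and continue weekly checks throughout the experiment.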